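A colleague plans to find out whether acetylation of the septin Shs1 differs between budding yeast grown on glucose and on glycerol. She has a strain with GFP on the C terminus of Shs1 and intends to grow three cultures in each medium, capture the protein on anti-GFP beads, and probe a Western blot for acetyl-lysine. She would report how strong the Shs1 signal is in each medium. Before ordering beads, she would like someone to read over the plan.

The media and replicates are fine, but she should change the strain. Shs1 with C-terminal GFP gives a much weaker acetyl-lysine signal than untagged Shs1 recovered through its partner Cdc11. With both sets of lanes near background, she could miss a difference between the media or decide that there is hardly any acetylation to study. A smaller tag will not rescue the plan, because triple-HA also weakens the signal. The tags probably disturb a tail that is needed for acetylation elsewhere on the protein.

She can order the same beads and use them as follows.

1. Take a strain in which Cdc11 carries GFP and Shs1 has no tag. Grow three cultures in each medium, along with a Cdc11-GFP strain that lacks SHS1.
2. Lyse equal amounts of cells in the cold and capture Cdc11-GFP. Shs1 comes along as part of the septin complex.
3. Wash the beads three times, each time in 1 mL of ice-cold buffer containing 300 mM sodium acetate and 0.5% NP-40.
4. Elute the proteins and run matched portions on two 7.5% gels. Blot one for acetyl-lysine and silver-stain the other.
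5. Identify Shs1 on both as the band that is missing from the deletion strain.
6. Divide each Shs1 blot signal by the amount of Shs1 on the silver stain, so that better recovery from one medium is not mistaken for more acetylation.

These ratios describe the Shs1 that purifies with Cdc11, and her figure legend should say so. The revised experiment takes little more bench time than the original, and it measures the protein with its natural C terminus. She should leave the Shs1-GFP strain in the freezer and start the glucose and glycerol cultures from the Cdc11-GFP strain.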